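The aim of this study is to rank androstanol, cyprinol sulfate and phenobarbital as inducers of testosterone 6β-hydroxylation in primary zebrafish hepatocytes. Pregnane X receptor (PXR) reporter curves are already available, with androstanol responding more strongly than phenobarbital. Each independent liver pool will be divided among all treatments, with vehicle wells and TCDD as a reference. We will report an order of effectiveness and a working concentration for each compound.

A ranking copied from the reporter would probably put androstanol and phenobarbital in the wrong order. Although fish lack the constitutive androstane receptor, we provisionally expect phenobarbital to reach about double androstanol's activity, with TCDD higher still and cyprinol sulfate near baseline. Supporting evidence is limited, so our hepatocyte measurements will decide.

Reporter curves will guide dose ranges. Exposures will last 48 hours, and phenobarbital will extend to 3 mM with viability monitoring, since stopping at 100 μM would miss most induction.

For each pool, we will fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C denotes concentration, EC50 the half-maximal concentration and n the slope. Fitted maxima will determine rank, and the lowest well-tolerated plateau dose will become the working concentration. Potencies will be compared separately.

Strong reporter agonists that induce weakly will be assayed in spent medium, because hepatocyte clearance is a plausible but untested cause. Parallel ethoxyresorufin O-deethylase curves will flag aryl hydrocarbon receptor involvement, and flurbiprofen 4-hydroxylation will test whether the order changes with substrate.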